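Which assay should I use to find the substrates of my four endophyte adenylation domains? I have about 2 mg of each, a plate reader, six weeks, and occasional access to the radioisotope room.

I'd screen with the continuous hydroxylamine-MESG assay on the plate reader, then confirm the best hits by radioactive PPi exchange in one or two sessions. Hydroxylamine releases the tightly bound adenylate, giving turnover without a carrier protein.

Start with 100 µL containing 1 µM enzyme, 50 mM Tris at pH 7.5 to 8, 5 mM magnesium chloride, 2.5 mM ATP, 1 mM substrate, 150 mM freshly neutralised hydroxylamine, 0.2 mM MESG, 1 U/mL purine nucleoside phosphorylase and 0.4 U/mL pyrophosphatase. Follow 360 nm for 30 minutes. For a 60 kDa domain, 2 mg covers roughly 300 wells.

Desalt the proteins into phosphate-free buffer first, since phosphate is the usual source of background. Include no-substrate and no-enzyme wells, plus a known active domain if available. Screen the 20 standard amino acids and any unusual amino, hydroxy or aryl acids suggested by the clusters.

Allow one week for setup, two for screening and the rest for kinetics and confirmation, ranking hits by kcat/Km. Malachite green with pyrophosphatase is a cheaper endpoint alternative if your reader can't measure 360 nm. Take any silent domain to PPi exchange too, as some respond poorly to hydroxylamine. Conversely, don't discard a clear hit just because exchange is flat, since exchange needs the reverse reaction and can miss a working domain. Check that hit by loading a holo A-T construct with about two equivalents of substrate and ATP and measuring its intact mass.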